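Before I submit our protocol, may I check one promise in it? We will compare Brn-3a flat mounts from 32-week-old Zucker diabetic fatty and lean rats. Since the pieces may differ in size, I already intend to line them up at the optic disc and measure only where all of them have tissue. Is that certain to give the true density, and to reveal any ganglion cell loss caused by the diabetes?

No, so keep the analysis and drop the promise. Rat ganglion cells are scarce at the retinal edge, which makes mounts with less edge look denser. Your plan removes that difference in coverage. Whether its result is closer to the true density, or exposes hidden loss, remains unproven. At this age, expect a diabetic excess of roughly a tenth to dwindle to a few percent, with no significant group difference by either measure.

You also won't learn anything about the periphery you exclude, and the overlap is anatomically equivalent only if the retinas started out equal in size. Plot the areas and examine the rims blind. If the smaller mounts have a full ora serrata, switch to total counts or regions scaled to disc-to-ora distance.

Otherwise, orient each map by a superior mark made at dissection, centre it on the disc, close the relief cuts and average within the overlap. Describe the outcome in your protocol as density in the region common to all mounts, and commit to presenting whole-mount density as well.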